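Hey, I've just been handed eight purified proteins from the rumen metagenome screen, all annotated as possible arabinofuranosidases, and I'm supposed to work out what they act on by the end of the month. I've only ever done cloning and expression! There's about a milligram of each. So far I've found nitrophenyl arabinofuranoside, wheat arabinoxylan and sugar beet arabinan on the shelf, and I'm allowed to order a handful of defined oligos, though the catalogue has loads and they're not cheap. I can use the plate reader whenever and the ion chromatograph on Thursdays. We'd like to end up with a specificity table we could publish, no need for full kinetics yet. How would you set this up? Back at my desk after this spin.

I'd screen all eight on your shelf substrates first, then use the oligos to settle linkage preferences. A milligram is plenty, so keep a working aliquot cold and freeze the rest.

Order today: singly 2-substituted, singly 3-substituted and doubly substituted arabinoxylo-oligos (listed as A2XX, XA3XX and XA2+3XX), linear arabinotriose and a branched arabino-oligo. You'll also need arabinose and xylose standards. If you can find and afford it, add one with single arabinoses on neighbouring xyloses, such as XA3A3X, since crowding can block a GH62 that removes isolated arabinose. This varies by enzyme, so check yours by running it beside XA3XX.

Start with 1 mM nitrophenyl arabinofuranoside and 10 µg/mL enzyme in 100 µL at 39 °C, at pH 5, 6 and 7. After 20 minutes, add 100 µL of 1 M sodium carbonate and read at 405 nm. Keep the negatives, since some real arabinofuranosidases barely touch it.

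Next, digest both polymers at 5 mg/mL and the oligos at 0.2 mM for one hour and overnight, at each enzyme's best pH (otherwise 6.5). Include enzyme-free blanks, then boil and freeze for Thursdays. Chromatograph time is your bottleneck, so screen the polymer digests with a reducing sugar assay and inject overnight samples first. Ask whoever runs it to help with the gradient.

Tabulate specific activity on the nitrophenyl substrate and percentage arabinose released from the others, confirming positives in triplicate. Try anything inactive with 1 mM calcium in MES buffer and on nitrophenyl xyloside, as these annotations often hide xylosidases.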